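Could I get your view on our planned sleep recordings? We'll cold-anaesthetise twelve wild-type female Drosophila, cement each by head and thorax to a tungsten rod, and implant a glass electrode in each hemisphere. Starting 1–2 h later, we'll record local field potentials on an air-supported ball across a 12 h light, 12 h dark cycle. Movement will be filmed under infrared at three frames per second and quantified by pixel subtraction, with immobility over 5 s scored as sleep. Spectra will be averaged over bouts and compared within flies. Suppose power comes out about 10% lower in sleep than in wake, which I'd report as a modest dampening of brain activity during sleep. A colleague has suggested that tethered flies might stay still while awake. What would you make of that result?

I start by asking what separates the two sets of spectra. Comparing within flies cancels electrode placement and impedance, but it can't cancel anything that changes with the scoring, and here the scoring is movement itself.

Your colleague's concern looks substantial to me. Fly sleep is conventionally defined as five minutes of immobility, because prolonged stillness goes with reduced responsiveness. Five seconds is an ordinary pause between walking and grooming. Such pauses are likely to far outnumber long bouts, so if each bout counts equally, your sleep spectrum could be mostly quiet wakefulness. If only a fifth of the bouts were sleep, for illustration, a 50% drop in those and none in the rest would give your 10%. So I can't trust the word modest.

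Then I look at the other side, where wake consists almost entirely of moving flies. Movement brings motor-related neural activity, sensory feedback, and muscle or mechanical artefacts. A 10% change in power is only about 5% in amplitude, which these could easily supply with no contribution from sleep. One error dilutes a sleep effect and the other mimics it, and I have no reason to expect them to balance.

I'd read the result as about 10% lower power during immobility than during movement. Real sleep may well show a larger drop, but this analysis can't establish that. I'd rescore using at least five minutes of immobility, plot power against time since the last movement, and compare sustained sleep with brief, motionless waking pauses in the same fly at similar times of day. I'd also give occasional graded vibrations or air puffs to confirm that long-still flies are harder to rouse, yet do wake, in this tethered preparation. If power is lower against that quiet waking baseline, you can report dampening during sleep and give its size.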